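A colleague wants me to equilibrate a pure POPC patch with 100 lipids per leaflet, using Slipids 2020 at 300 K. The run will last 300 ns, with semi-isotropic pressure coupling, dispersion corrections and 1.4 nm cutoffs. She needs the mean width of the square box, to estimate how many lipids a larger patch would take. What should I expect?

Slow equilibration is the obvious fear, but 300 ns is plenty for the area of a small fluid bilayer. I am also relying on a locally refitted model for something other than the refitted feature, and such changes can spill over into adjoining segments. In this release, the headgroup and glycerol improvement is probably what disturbs sn-1 order and brings the two esters to a common depth. I expect my patch to have those faults, and they would matter for chain-specific contacts.

Can they change her number? Box width follows entirely from lipid count and area per lipid, and the area is practically the same with either release, close to experiment. Wherever the esters sit, her estimate will be the same.

At roughly 0.65 nm² per lipid, a leaflet covers about 65 nm². I'll run it as planned and tell her to expect a box about 8.0 nm wide.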